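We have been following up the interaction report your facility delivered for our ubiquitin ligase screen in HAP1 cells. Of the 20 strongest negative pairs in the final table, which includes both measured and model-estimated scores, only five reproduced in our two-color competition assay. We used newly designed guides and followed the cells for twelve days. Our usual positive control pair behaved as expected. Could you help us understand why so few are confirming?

The likeliest explanation is that our top twenty included model estimates and noisy extremes. Estimates are only predictions, and ranking by strength favors scores that overshot. Your positive control suggests the assay works, though it may miss weaker effects.

Please send us the twenty pairs, marking the five that confirmed, so we can check these causes in order:

- If the failures are mostly estimated scores, the combined ranking is responsible, and we should rerank using measured pairs only.
- If measured failures depend on one guide pair, one replicate or low starting counts, suspect noise or off-target effects. Requiring agreement across guides and replicates removes most of these.
- If the screen evidence is solid, your new guides may edit incompletely. Check indels or protein loss, and run the original guides alongside them for three or four pairs.
- If double knockouts are still declining at day twelve, extend to about day 21. Compare them with the product of the single-knockout fitnesses, bearing in mind that a very sick single leaves little room to detect an interaction.

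For the next round, I'd choose measured pairs supported by at least two guides per gene and test predictions as a separate group. The five that reproduced with independent guides are worth pursuing now.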